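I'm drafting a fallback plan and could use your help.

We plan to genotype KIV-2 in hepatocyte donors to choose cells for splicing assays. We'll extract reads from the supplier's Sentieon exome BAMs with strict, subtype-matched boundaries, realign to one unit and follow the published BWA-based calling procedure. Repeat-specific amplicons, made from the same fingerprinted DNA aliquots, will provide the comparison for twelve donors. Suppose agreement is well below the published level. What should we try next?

Reply:

Most people would suspect swapped samples, but both assays draw on the same identity-checked aliquots.

I would look at the part of the process that happens before the files reach you. When a method works on a preselected portion of the data, its performance depends on whoever did the selecting. Adjustments afterwards can't supply what was left out, and have trouble recognising what was wrongly let in.

Your supplier's alignment makes that selection by distributing reads among KIV-2 and its near twins. You could discard useful donors whose variant reads went astray, or spend assays on cells whose variant belongs to another kringle. Raising the calling threshold would sacrifice true low-fraction variants, and widening the region would admit more foreign reads.

So redo the genome alignment first. Its effect persists through single-unit realignment, and Sentieon's kinship with BWA doesn't entitle you to the published accuracy. For the twelve donors, obtain raw reads, or group the full BAMs by read name and convert to paired FASTQ. Remap every read to the whole genome with the validated BWA version, options and reference, leaving later steps unchanged. Recalculate F1 against the amplicons. If the supplier's mapping is responsible, agreement should rise, and every donor should be processed that way before you choose cells.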